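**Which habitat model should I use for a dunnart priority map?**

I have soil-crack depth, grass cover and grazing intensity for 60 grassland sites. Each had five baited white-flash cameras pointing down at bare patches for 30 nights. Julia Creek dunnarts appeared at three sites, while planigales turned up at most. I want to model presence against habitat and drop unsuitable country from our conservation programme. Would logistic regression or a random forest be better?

Work out how likely an occupied site was to produce a dunnart record before you fit anything. Cameras arranged like yours may detect this species at only a tenth of the nightly box-trap rate, and widespread planigales cannot validate your zeros. Either model could end up discarding good habitat.

Start with data for this species and setup from sites independently known to be occupied. If you have none, rotate cameras and box traps over the same occupied grids, taking the camera bait away during trapping. Experience varies between research groups and the figures below have a narrow basis, so check them locally in any case.

Next, estimate each method's p as independent detections over functioning trap-nights, merging photographs less than ten minutes apart.

Then calculate P = 1 − (1 − p)^n for each site. At a provisional camera rate of one event per 2,000 nights, your 150 nights give about 7%. **Even if all 60 sites were occupied, you would expect records at only about four.** The effort required for probability C is ln(1 − C)/ln(1 − p). For 95%, that means about 6,000 camera-nights per site, or 600 box-trap-nights at one capture per 200.

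Test the sensitivity of those answers by including doubtful images and substituting Poisson limits for the event count. A count of four, for instance, has 95% limits of about 1.1 and 10.2. The formula assumes constant, independent detection, so it flatters surveys when animals are recaptured, clumped or sparse.

Resurvey across your habitat gradients in repeated sessions. A suitable layout is 100 Elliott traps at 50 m spacing for seven nights in the cool, dry months, with peanut butter and bacon bait. Log traps taken or sprung by other animals, because anecdotal evidence suggests that rat plagues can hand the advantage to cameras.

Finally, publish P beside every zero. Map sites with low P as unresolved, and keep them in the programme.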